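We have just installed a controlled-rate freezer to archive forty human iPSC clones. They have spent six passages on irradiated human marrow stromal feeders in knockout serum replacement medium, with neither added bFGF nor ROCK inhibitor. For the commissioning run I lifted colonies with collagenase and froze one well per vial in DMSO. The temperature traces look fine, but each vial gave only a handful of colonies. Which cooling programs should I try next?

A quick screen of cooling rates could blame the freezer for colonies lost through the harvest. On human mesenchymal feeders without bFGF, Accutase single cells tend to give more colonies per vial than collagenase clumps. Each cell survives poorly, but a well supplies far more cells than clumps, and DMSO probably reaches them more evenly.

Hold the program constant and load matched wells from a few clones, harvested both ways. For single cells, rinse with PBS and give each six-well culture well 1 ml of Accutase at 37°C, trying nine minutes first. Disperse gently, add 4 ml of medium, strain, count, spin at 200 × g for five minutes and freeze.

Thaw into triplicate wells of fresh feeders. Leave bFGF out, since it suppresses recovery here. Around day 12, divide the mean number of undifferentiated, alkaline phosphatase-positive colonies by the fraction of a harvested well seeded in each.

Let that yield decide, because the evidence is too thin to promise a particular gain. Check markers and karyotype before archiving, as dissociation can favor abnormal cells.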